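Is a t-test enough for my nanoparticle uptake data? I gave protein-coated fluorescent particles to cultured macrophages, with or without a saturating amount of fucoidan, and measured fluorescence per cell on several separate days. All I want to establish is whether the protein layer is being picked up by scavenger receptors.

Those two groups cannot settle it, because fucoidan may raise underlying particle uptake while blocking the receptor, leaving little net change. Rerun without serum, adding naked particles with and without fucoidan. For each day and particle type, divide treated by untreated fluorescence after background subtraction. Use the naked ratio as your reference, and test the coating-by-fucoidan interaction on logged values. If naked uptake increases, falling coated uptake supports recognition, while steady coated uptake may hide it. The increase is documented narrowly, for PEGylated polymersomes in serum-free RAW 264.7 cells, so measure yours.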